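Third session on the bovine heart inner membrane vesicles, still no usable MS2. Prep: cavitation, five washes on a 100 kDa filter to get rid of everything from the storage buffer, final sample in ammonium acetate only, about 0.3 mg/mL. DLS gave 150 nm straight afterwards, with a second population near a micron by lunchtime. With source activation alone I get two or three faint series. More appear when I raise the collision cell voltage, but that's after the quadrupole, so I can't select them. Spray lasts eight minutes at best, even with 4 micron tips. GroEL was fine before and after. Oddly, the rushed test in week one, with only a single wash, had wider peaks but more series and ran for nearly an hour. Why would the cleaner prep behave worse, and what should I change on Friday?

My best bet is that the washes removed something helpful, probably glycerol from the storage buffer, so check its recipe. Glycerol stabilises vesicles and supercharges mildly, helping complexes leave the membrane in the source. Carryover would explain week one's wider peaks, extra series and longer spray, while the micron population suggests the clean vesicles are aggregating and blocking your tips. Lost sucrose could also explain the clumping. GroEL makes an instrument fault unlikely.

The next candidate is the filter itself, since five rounds of concentration can damage vesicles and lose much of the protein. If 0.3 mg/mL wasn't measured after washing, you may have less. Third, you may have stripped magnesium or peripheral proteins that contributed some of the earlier series.

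On Friday, split one batch into a single wash, five washes, and five washes with 5% (v/v) glycerol present throughout, including the spray solution (also try a few millimolar sucrose, if that was your storage additive). That 5% is a starting point for bacterial vesicles, and your protein-rich membranes may need less. Use your usual ammonium acetate near pH 7.4, and match them at about 0.3 mg/mL, measuring recovery. Keep them on ice and spin at 5,000 g for five minutes before loading. With identical tips and settings, compare series released by the source alone, spray lifetime and DLS immediately and after two hours. If the additive rescues the five-wash sample, keep it in. If only the single wash works, suspect handling or another lost component, and try one desalting spin column, with and without 0.5 mM magnesium acetate.

The extra series in the collision cell show that complexes are present but aren't being released early enough. With so little lipid per protein to shed, glycerol's mild supercharging may be all you need. Take the best sample, increase in-source activation and raise the capillary temperature in 25 °C steps, watching for subunit loss. Only if release stays weak, add the stronger glycerol carbonate at 1 to 2% just before spraying. Then isolate the strongest peak with a wide window and ramp the collision energy.

Run the glycerol and single-wash samples first and attempt MS2 straight away, because broad peaks that last an hour are good enough to select. If source release remains too weak, a mild DDM or digitonin extract, exchanged into an MS-compatible detergent, is the fallback for subunit identification.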